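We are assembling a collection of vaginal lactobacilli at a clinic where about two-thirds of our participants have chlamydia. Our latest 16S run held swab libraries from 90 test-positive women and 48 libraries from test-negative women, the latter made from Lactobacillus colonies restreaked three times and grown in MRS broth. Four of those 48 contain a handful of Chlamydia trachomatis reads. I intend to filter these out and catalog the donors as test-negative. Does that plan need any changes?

The standard practice is to filter stray reads and trust the diagnostic, and its weakness is that it can hide real infections. In a clinic like yours, roughly a tenth of test-negative women could be infected, even with 95% sensitivity. Chlamydial reads in their swab libraries would therefore call for qPCR on separate specimens, followed by reclassification of confirmed cases.

Your four libraries, however, came from purified cultures. Chlamydia trachomatis multiplies only inside host cells, so it cannot grow on agar or in MRS broth, and three restreakings would have diluted away DNA from the original swab. These reads say nothing about the donors. Their likely source is the infected women's libraries on the same run, through carryover during preparation or index misassignment.

Go ahead as you intended. Remove the reads as contamination, record the filtering rule, and catalog the donors by their clinical results. Review the blanks and plate layout as you would for any run, and prepare isolates apart from swabs next time. These reads give you no reason to retest anyone.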